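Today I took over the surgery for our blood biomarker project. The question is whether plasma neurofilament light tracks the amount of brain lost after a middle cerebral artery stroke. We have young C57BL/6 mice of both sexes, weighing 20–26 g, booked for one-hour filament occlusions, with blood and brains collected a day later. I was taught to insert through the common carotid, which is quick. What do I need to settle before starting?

A lesion in this strain can include a second arterial territory, depending on the animal's anatomy. Around half have no basilar link to the posterior cerebral artery and rely on the carotid to fill it. My usual entry sacrifices that flow, so some mice could lose hippocampus and thalamus too, with lesions about twice as large. Those animals could drive my whole correlation.

So I need the common carotid flowing, even if surgery takes 10–15 minutes longer. That alone won't do. I also need a temporary pterygopalatine tie to cut collateral supply, and a coating of just 1.5 mm so that I don't plug the posterior artery's origin.

Once the mouse is anesthetized, I'll pass a suture around the hyoid tip where the stylohyoid attaches and ease it rostrally. I'll tie and divide the occipital artery, then move the posterior digastric belly laterally so I can see the pterygopalatine artery and avoid the nerves. Next I'll divide the external carotid between two distal ties and put a releasable tie on the pterygopalatine.

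With tension on the stump sutures to stop bleeding, I'll feed in a 0.23 mm filament until the Doppler signal plunges, then fix it at the stump. No clip or tie goes on the common or internal carotid. After 60 minutes I'll pull the filament, close the stump and free the pterygopalatine.

If flow drops by 80% or less, I'll recheck placement and my tie. Against neurofilament I'll plot edema-corrected infarct percentage, which is 100 × (contralateral hemisphere volume − surviving ipsilateral volume) / contralateral hemisphere volume.

The evidence is thin, comes from males, and isn't consistently matched elsewhere. I'll therefore pilot both sexes and base numbers on my own variability. My probe can't rule out posterior ischemia, so I'll examine every hippocampus and thalamus, and revisit coating length and carotid patency if either is infarcted.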